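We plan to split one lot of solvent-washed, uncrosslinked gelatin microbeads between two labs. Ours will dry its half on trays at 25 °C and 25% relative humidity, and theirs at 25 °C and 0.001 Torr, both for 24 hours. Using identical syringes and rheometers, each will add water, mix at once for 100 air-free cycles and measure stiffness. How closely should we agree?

Your halves reach dryness by different routes and then face a test of speed. The way a material loses liquid can affect how quickly it takes liquid up again, and a short assay can report that lag as a difference in quality.

Expect their gels to be softer. High vacuum slows these beads' hydration, and hence their gelation, probably because much of the shear arrives before they can bond. You could easily blame the other operator or instrument.

Have both labs air-dry at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours, confirm stable mass, and seal without a final pump-down. If they must use vacuum, both labs should leave the beads in water for 60 minutes before mixing, which removes the stiffness gap due to drying.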